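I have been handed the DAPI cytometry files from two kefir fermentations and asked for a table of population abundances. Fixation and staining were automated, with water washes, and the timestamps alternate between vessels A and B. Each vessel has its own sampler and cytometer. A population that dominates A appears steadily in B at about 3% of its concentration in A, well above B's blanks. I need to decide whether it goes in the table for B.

The two vessels are measured on separate instruments, so their samples never share a syringe, chamber or tube. The alternating timestamps only reflect how the files were sorted.

That 3% would have stopped me if one sampler had served both. Shared staining hardware passes a few percent of each sample into the next. In that arrangement I would wash with 1% FlowClean in ultrapure water and rinse twice, avoiding stronger cleaner because it can distort DAPI patterns. Even then I would expect about 1–4% to come through, enough to explain a population like this one.

Here, though, the sample preceding each B measurement is another B sample. Cells from A cannot be left in tubing they never entered. A small remainder from B's own previous sample could not sustain a steady population either, as it would fade within a cycle or two. The signal also stands clear of the blanks.

I will gate it normally and enter it for B at its measured concentration, with nothing subtracted on account of A.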